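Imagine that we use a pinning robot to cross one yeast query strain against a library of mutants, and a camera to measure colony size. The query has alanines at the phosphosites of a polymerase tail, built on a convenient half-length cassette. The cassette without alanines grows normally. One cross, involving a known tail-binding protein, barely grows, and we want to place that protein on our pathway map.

The software sees two mutations, but you should count three, because half the repeats are missing. That loss can make partners in one pathway look strongly synergistic, even if the cassette grows well and the alanine mutant alone grows equally at either length. So rebuild the query at its own locus with native repeat number and every site substituted. Repeat the cross, and compare the double's relative fitness with the product of the matching singles. Map the protein from that result. If the synergy disappears, tail length was buffering the combined defect.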